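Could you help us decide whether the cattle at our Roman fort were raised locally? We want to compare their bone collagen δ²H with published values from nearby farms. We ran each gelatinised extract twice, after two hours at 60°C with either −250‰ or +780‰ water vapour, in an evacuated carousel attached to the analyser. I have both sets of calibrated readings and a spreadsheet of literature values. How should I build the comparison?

Start with the correction for exchangeable hydrogen, because an error there could make local cattle look imported. Your online procedure should exchange around 6%, roughly 5–10%, leaving paired readings about 60‰ apart. The customary 17–25% derives largely from offline procedures, possibly inflated by moisture picked up again before analysis. For collagen near 0‰ in your light water, applying 20% when 6% exchanged puts the answer about 44‰ too high.

1. For each animal, calculate f = (δheavy aliquot − δlight aliquot)/(1030α). State α, the fractionation factor between exchangeable hydrogen and water.
2. Calculate δex = 750α − 1000 for the light water.
3. Obtain the non-exchangeable value as (δlight aliquot − f × δex)/(1 − f).
4. Record how each publication equilibrated its collagen and whether it measured or assumed f.
5. Compare fort and farms using compatible values, setting aside any corrected with a fraction borrowed from a different technique.

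Collagen has no agreed fraction and laboratories differ, so let your own pairs confirm or overrule the 6% before you interpret origins.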